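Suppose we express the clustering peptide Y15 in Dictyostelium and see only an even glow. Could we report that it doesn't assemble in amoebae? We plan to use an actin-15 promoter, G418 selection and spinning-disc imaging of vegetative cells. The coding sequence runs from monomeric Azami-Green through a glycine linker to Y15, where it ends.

You would be generalising from one arrangement of parts and a readout that detects only large objects. A motif can falter in one location yet work in another, and molecules can associate without making a spot. Your amoebae might therefore be blamed for a result that mammalian cells would also give.

There, tagged monomeric Azami-Green looks diffuse even when assembled, apparently because puncta need oligomeric cargo. Separately, Y15 can work poorly as a protein's final segment. That unexplained effect is known only for superfolder GFP, so yours needs checking.

Measure anisotropy against untagged protein, since a fall would suggest hidden clusters. At similar expression, compare your design with Y15–linker–cargo and cargo–linker–Y15–HA, and try tetrameric Azami-Green for visible puncta. Report failure only if the N-terminal and HA-followed versions also leave anisotropy unchanged and stay soluble in lysates.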